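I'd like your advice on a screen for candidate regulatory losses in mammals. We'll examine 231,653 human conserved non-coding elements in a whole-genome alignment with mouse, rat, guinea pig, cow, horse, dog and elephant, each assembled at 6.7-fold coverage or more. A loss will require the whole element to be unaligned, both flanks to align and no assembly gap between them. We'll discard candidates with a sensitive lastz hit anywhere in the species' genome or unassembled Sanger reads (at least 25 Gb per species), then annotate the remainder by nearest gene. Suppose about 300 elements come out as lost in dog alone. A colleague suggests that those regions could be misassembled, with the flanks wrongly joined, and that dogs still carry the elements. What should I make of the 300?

Treat the 300 as real sequence losses on the dog lineage. Misassembly could explain very few, if any.

A false join could indeed leave two aligned flanks with no gap between them. However, the element would still be in the dog's DNA, so it would turn up either elsewhere in the assembly or in the raw reads, and you discard candidates with a hit in either. The reads are unaffected by the assembler's mistakes.

For your colleague to be right, each element would also have to have escaped sequencing. With 25 Gb over a genome of about 2.4 Gb, you have roughly tenfold coverage. Even at 6.7-fold, random sampling misses only about 0.1% of positions. Cloning bias makes that somewhat optimistic, but unsequenced stretches usually leave assembly gaps, which you also exclude.

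You can report these elements as deleted, or diverged beyond recognition, in the sequenced dog. They are sound candidates for regulatory loss, with the nearest genes serving as provisional targets.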